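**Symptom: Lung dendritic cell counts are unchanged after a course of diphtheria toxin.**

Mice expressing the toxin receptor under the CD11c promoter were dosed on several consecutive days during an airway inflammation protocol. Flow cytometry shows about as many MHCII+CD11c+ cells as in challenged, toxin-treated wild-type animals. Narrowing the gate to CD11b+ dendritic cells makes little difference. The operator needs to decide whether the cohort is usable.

**Possible cause:** Both gates mix conventional DCs with CD64+ inflammatory DCs. The latter can expand enough to replace the entire numerical loss, so a flat total does not establish failure.

**Action:**

1. Stain for XCR1, CD11b, Mgl2, CD26 and CD64. Identify macrophages with several markers so that CD64+ DCs are retained.
2. Using inflamed controls to place gates, resolve XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs. Some inflammatory DCs stain weakly for Mgl2.
3. Score each subset from absolute numbers as 1 − (treated mean / control mean). A negative value indicates expansion.
4. Add up the count changes across all non-overlapping subsets, including unclassified cells, to see whether gains cancel losses.
5. Confirm that cDC1s, plasmacytoid DCs and alveolar macrophages fell. Troubleshoot dosing if they did not.

**Decision:** Keep the cohort if the conventional subsets were depleted, and report altered DC composition with reduced alveolar macrophages. Evidence for this offset is limited to one strain, model and time point, so verify it with step 4.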